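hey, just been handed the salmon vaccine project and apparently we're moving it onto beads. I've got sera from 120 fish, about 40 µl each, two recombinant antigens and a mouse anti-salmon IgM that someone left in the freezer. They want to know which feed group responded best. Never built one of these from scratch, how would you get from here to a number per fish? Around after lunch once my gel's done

I'd run an indirect Luminex assay, reading each fish against a pooled serum standard. Couple each antigen, in amine-free buffer, to its own MagPlex region using EDC/sulfo-NHS (about 5 µg per million beads), and include a BSA control bead.

Pool 3 µl from each vaccinated fish and aliquot it. First, titrate this, several individual fish and unvaccinated serum threefold from 1:50, trying your anti-IgM at 1:100 to 1:1,000, which also checks that it still works.

Incubate 50 µl diluted serum with 1,500 beads per region overnight at 4°C. Follow with anti-IgM for an hour, then anti-mouse PE (2 µg/ml) for 30 minutes, washing between steps.

Run fish at two in-range dilutions, mixing feed groups across plates, each with a pool curve. Interpolate, multiply by dilution and compare log units per antigen, accounting for tank. If individual fish plateau at very different heights, interpolation and EC50s can mislead, so rank by log(antigen/BSA signal) at one dilution, around 1:100.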